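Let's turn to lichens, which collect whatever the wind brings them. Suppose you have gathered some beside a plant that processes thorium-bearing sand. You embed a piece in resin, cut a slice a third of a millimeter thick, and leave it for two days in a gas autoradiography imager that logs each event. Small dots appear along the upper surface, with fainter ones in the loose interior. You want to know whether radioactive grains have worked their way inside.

It is tempting to say yes, but think about how easily that loose tissue traps air. Once a slice exceeds about 100 µm, pockets at the cut face can light up weakly in this detector, probably through electrical discharge. Could you tell from the energies? Not reliably. Could you slide the specimen sideways? The pockets would come along.

Instead, ask when each dot's counts arrived. Chop the two days into about 25 equal windows, keep the first ones, and draw a curve for every dot. Thorium is so long-lived that a real grain gives a horizontal line, give or take counting noise. A pocket tends to creep upward for hours and then level out. Stray dust and electronic discharges tend to start strong and tail off. With only a handful of counts, you cannot say.

Experience with these patterns is limited, so check them in your own material by looking under the electron microscope for holes beneath the rising dots. Then map the steady interior dots for thorium, and build your case on those.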